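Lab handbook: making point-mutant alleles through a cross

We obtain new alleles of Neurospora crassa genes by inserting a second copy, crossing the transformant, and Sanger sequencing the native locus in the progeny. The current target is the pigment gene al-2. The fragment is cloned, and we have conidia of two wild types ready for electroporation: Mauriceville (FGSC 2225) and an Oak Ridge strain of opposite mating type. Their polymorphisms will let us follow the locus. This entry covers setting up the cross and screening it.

These alleles arise when repeat-induced point mutation (RIP) alters duplicated DNA inside each parental nucleus, before the nuclei fuse. The strain you transform therefore decides the yield.

1. Transform Oak Ridge. Despite its wild-type label, Mauriceville is a natural rid mutant and largely lacks RIP, even with a proficient mate.
2. For any untested host, check the rid sequence and run a pilot cross, because normal growth and fertility say nothing about competence.
3. If the duplication is already in Mauriceville, cross it into Oak Ridge, select progeny carrying both copies and functional rid, and cross again. Expect useful alleles from that second cross.
4. Use flanking polymorphisms to pick progeny whose native locus came from the transformant, since the partner's copy was never duplicated.
5. Look for clustered C-to-T or G-to-A changes, which show that RIP acted.

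Poor yield from constructs in Mauriceville is inferred from limited evidence on its native repeats, and some activity may remain. You can check by sequencing progeny from the same construct in each host.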